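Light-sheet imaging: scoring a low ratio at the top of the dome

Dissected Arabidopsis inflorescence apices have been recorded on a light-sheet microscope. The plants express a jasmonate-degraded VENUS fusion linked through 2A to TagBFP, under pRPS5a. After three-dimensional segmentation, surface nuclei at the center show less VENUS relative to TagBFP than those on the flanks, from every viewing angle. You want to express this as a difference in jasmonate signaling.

Image a matching degron-free pRPS5a VENUS-2A-TagBFP line with the same mounting and settings. This backbone has a reduced ratio at the meristem center on its own, so reading the sensor directly can exaggerate stem-cell signaling. Changing microscopes does not rule that out.

Within one cell layer, divide central by peripheral VENUS/TagBFP for each plant. Divide the sensor average by the control average, and bootstrap plants from both lines. Conclude that central signaling is higher only if the interval lies clearly below one. If you lack the control, report the dip without assigning a cause.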